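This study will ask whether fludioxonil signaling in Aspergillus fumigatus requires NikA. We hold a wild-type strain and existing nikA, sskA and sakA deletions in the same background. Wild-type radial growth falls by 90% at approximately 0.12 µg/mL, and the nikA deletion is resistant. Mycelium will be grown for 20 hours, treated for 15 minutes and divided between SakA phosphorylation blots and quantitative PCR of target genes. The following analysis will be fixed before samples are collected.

The measured signal can combine two inputs: one through NikA at growth-inhibitory concentrations, and another, of unknown mechanism, at much higher concentrations. A single high dose could therefore activate the resistant mutant and understate NikA's importance.

Wild type and the nikA deletion will receive vehicle or 0.12, 1.2 or 12 µg/mL, corresponding to 1, 10 and 100 times the wild-type IC90. The primary comparison will be induction in the two strains at the lowest dose that clearly activates wild type. We expect no mutant induction at the lower doses and partial induction at the highest.

Both readouts will be expressed relative to each strain's vehicle control and to untreated wild type. Osmotic shock will test whether an unresponsive mutant retains a working pathway. The sskA and sakA deletions will receive the highest dose, where loss of induction would suggest that the bypass enters at or above SskA. Growth will be analyzed separately.

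We will report the dose range showing dependence. Because evidence for the hundredfold boundary is limited, any change in medium, age or exposure will prompt a new titration.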